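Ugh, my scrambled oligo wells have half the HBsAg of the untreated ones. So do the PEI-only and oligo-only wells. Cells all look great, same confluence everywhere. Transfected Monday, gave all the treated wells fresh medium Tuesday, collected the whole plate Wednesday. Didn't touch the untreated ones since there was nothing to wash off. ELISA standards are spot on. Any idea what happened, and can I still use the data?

The medium change almost certainly explains it. Your untreated wells accumulated HBsAg from Monday to Wednesday, while the treated wells started again on Tuesday. One day's secretion instead of two gives about half, which is why all three controls dropped equally with healthy cells.

You can still compare wells that had the medium change. Express any targeting oligo results relative to scrambled, and leave untreated out of the normalization, noting why. Don't just halve the untreated values, since secretion isn't necessarily constant. The agreement among your three controls argues against much nonspecific effect from the PEI or oligo.

For the next run:

1. Wash and feed every well at the same time with the same volume, including untreated.
2. To confirm the explanation, keep a few extra untreated wells unchanged. They should read roughly double, while the changed ones should match scrambled. If the changed ones still read high, check that they had the same washes and any serum-free step.
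3. Consider changing all the medium again at 48 hours and collecting at 72. Knockdown often looks clearer in that later window, so a modest effect on this plate isn't a reason to give up on an oligo.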